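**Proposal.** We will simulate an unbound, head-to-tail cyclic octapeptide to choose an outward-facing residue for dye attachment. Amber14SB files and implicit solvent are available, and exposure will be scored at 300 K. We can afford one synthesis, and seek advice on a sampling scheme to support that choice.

**Review.** Everything rests on one estimate, and checking it within one setup would hide any condition that persists throughout. Visual attention scores, for instance, can be consistent within a sitting but change by the next, probably through temporary states.

Here one protocol is one sitting. Amber14SB replica-exchange repeats, even reaching 455 K, can share a wrong fold because leaving it takes coupled ψ flips. You could label an inward-facing residue, then mistakenly fault the solvent model.

Run Amber14SB and Amber96, each with replica exchange and simulated tempering (300–500 K), and challenge doubtful clusters with a hotter ladder. Pool equal numbers of 300 K frames, because spurious folds tend to be peculiar to a protocol while the native fold keeps appearing. Choose the attachment site from the largest pooled cluster.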